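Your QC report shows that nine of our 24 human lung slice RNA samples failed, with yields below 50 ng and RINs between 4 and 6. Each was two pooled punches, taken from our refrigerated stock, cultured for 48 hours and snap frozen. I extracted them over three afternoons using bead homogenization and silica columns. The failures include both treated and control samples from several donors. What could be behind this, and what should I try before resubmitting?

My first suspect is agarose, assuming the lungs were filled with it. It dissolves in guanidine lysis buffer and interferes with silica columns, and two punches leave little margin for loss. Pool four to six, pulverize them frozen and homogenize in 1 mL TRIzol. Spin out debris at 12,000 g for 10 minutes at 4 °C, phase separate, then precipitate with glycogen or use magnetic beads. A plant RNA kit designed for polysaccharides is a good fallback.

The low RINs also suggest degradation, either during extraction or because the tissue was already dying. Sort all 24 samples by extraction afternoon and by days refrigerated. Clustering by afternoon points to thawing, bead heating or RNase, so keep samples on dry ice until lysis, work in small batches and beat in 20 to 30 second bursts with cooling. Clustering by storage time calls for younger stock, ideally under a week old, and a viability check on sister punches after culture. No pattern leaves agarose and low input as the best bet.

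Before resubmitting, compare the old and new methods on spare punches from two donors, aiming for over 100 ng by fluorometry and a RIN of at least 7. If you switch, use the new method throughout to avoid a batch effect. Keep the failed extracts, since a low-input, ribosomal depletion library may rescue them for sequencing.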